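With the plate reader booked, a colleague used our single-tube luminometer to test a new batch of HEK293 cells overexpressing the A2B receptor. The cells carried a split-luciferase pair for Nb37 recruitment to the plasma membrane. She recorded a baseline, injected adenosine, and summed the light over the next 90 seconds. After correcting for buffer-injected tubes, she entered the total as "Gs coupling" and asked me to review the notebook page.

The entry probably credits Gs with too much. A2B also triggers a brief Gq/11 response that recruits Nb37 early, just when she was counting. Buffer injections cannot correct for it.

She should preincubate fresh aliquots for 30 minutes with 1 µM YM-254890 to silence Gq/11, retaining it during measurement, and prepare DMSO aliquots for comparison. She should then scale each trace to its baseline and subtract the identically pretreated buffer control. The adenosine response persisting under inhibition represents Gs. Recording for a full half hour will show how misleading her original window was.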